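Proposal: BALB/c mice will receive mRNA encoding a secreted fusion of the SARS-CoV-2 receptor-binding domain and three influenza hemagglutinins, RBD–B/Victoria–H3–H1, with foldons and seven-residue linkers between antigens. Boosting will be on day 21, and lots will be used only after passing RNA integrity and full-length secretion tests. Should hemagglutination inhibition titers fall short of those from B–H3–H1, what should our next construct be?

Review: Many would blame truncation of so long a transcript, but your release tests cover that.

More telling is that the two constructs begin with different domains. Tethering a previously free protein end can impair that domain, probably by disturbing folding or assembly, and a longer tether still leaves the end attached.

Here B hemagglutinin has lost its free N-terminus to the RBD. The mechanism is unproven and the mouse evidence limited to one B strain, but this arrangement lowers B titers and can lower H3 as well. It does so even with long linkers and flanking foldons, so a round of junction adjustments could waste a cohort.

Make reordering your contingency, or better, your starting design: signal peptide, B, H3, H1, then RBD. Leave the three foldons in. Test against B–H3–H1 for all three strains, reporting geometric mean titer ratios with confidence intervals. If a deficit remains, co-formulate equal masses of the B–H3–H1 mRNA and a separate RBD mRNA.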